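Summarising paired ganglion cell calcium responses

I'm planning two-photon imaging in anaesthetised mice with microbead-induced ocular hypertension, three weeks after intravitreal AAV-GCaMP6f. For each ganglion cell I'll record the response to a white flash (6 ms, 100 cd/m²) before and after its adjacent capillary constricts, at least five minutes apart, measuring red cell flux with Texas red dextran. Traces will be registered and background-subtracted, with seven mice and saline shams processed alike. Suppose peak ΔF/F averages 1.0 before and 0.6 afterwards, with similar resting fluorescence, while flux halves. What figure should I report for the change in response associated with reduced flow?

I get a drop of 0.4 from a starting ΔF/F of 1.0, so the question is whether anything makes that comparison misleading. Similar resting fluorescence helps, because a rising baseline could otherwise shrink ΔF/F without shrinking the evoked signal. It would need to rise by about two thirds to explain this result.

The low-flow measurement always comes second, so I wonder whether the first flash could leave the cell less responsive. That would require a 6 ms flash to depress the response by 40% at least five minutes later. The stimulus amounts to only 0.6 cd·s/m², which bleaches negligible photopigment. Electrical refractoriness lasts milliseconds, while the calcium transient and adaptation to such a flash should settle within seconds to tens of seconds. I can't see enough carryover there.

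I also consider gradual decline from anaesthesia or scanning. Stable resting fluorescence argues against substantial indicator bleaching or calcium overload, and a 40% loss over minutes would be a lot for a stable preparation. Sham cells with steady flow, recorded over the same interval, will show any such drift. Nothing given suggests that I should subtract anything for it.

I would report a 40% reduction in peak flash-evoked ΔF/F, from 1.0 to 0.6, associated with a roughly 50% reduction in red cell flux in the adjacent capillary. I'd give the confidence interval from the paired changes, with cells grouped by mouse, and show the sham change alongside. I'd keep your wording, "associated with", and describe it as a change in calcium response, since GCaMP6f fluorescence does not translate proportionally into firing rate.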